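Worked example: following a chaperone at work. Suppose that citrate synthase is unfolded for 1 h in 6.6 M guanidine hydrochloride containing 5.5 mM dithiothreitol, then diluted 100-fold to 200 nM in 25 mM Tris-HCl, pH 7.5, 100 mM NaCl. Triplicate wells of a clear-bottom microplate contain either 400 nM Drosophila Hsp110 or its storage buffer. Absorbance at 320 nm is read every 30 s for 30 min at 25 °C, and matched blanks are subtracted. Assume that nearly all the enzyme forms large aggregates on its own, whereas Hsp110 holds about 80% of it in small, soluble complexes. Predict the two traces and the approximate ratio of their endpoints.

Protein absorbs very little at 320 nm, so your signal comes mainly from light scattered out of the beam. It is worth asking whether other optical changes could imitate that. The residual 66 mM guanidine and 55 µM dithiothreitol contribute almost nothing and are the same in both conditions, while matched blanks remove the plate and Hsp110 backgrounds. No component should develop appreciable colour over 30 minutes, so such effects are unlikely to rival the aggregation signal.

Particle size also matters, because scattering is not simply proportional to insoluble mass. For a given mass, however, complexes of a few hundred kilodaltons scatter far less than aggregates containing thousands of subunits. The protected 80% will therefore be nearly invisible. The remaining 20% may form somewhat smaller aggregates than in the control, which would lower its signal a little further.

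Finally, 200 nM enzyme is only about 10 µg/mL, so the control may reach roughly 0.01 to 0.04 absorbance units in a microplate. That is small but measurable on a reader stable to about 0.001, although the protected endpoint will be less precise.

You should see the storage-buffer trace rise over the first several minutes and approach a plateau, possibly having started before the first reading. The Hsp110 trace should rise more slowly and remain much lower. Expect an endpoint ratio of about 0.2 for Hsp110 relative to buffer, or roughly a fivefold reduction, and somewhat below 0.2 if the escaping aggregates are smaller.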